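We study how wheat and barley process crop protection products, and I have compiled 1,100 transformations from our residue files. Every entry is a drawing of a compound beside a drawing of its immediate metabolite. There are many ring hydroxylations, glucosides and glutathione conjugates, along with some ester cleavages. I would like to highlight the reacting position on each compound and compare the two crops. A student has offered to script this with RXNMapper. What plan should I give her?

Ask her to build the script around maximum common substructure (MCS) alignment. Your drawings never show where the oxygen, sugar or glutathione came from. On such entries RXNMapper tends to give around three times as many partly correct labels, probably because it assigns atoms of the original compound to the added group. Both crops would appear to attack positions they never touch. Learned mappers do not all share this weakness, and LocalMapper is about as accurate as MCS.

First, she should remove entries involving several steps, simultaneous changes or chiral inversion. After standardising charges and tautomers, she can sort the pairs by heavy-atom count and subgraph containment.

Glutathione conjugates need detecting early because their bond orders may shift. Their site is the atom bonded to the incoming sulfur. For other products that grow and contain the whole substrate, the site is the atom with a new neighbour, or the carboxyl carbon for any carnitine conjugate.

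For products that shrink and fit inside the substrate, she should mark the carbon leaving at the cut. When a heteroatom leaves, its retained neighbour gets the mark. Ester cleavage is marked at the carbonyl carbon, or at phosphorus or sulfur in inorganic esters.

The remainder are complex and deserve most of your reading time. Oxidative dehalogenation belongs to the carbon that held the halogen, epoxide hydrolysis to both carbons, and lactone hydrolysis to the carbonyl carbon. Identical skeletons are marked where hydrogen count or charge differs. Anything else needs a looser MCS, with changed environments marked. She should finish by including symmetry-equivalent atoms and logging each rule used.

Because the mapper ranking may not transfer to cereals, annotate about 140 random entries yourself. This follows from n = 1.96²p(1−p)/e², with accuracy p = 0.9 and margin e = 0.05. Tally exact, partial and neighbour-only agreement separately for each mapper, and look through partial matches for borrowed atoms. Mere overlap would flatter RXNMapper.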